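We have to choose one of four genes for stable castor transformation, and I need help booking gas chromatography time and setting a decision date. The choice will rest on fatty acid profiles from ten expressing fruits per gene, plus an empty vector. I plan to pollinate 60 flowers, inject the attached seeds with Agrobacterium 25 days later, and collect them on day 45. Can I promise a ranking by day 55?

Promise it for about day 70, because your present schedule would leave almost nothing to rank. Seeds injected at 20–30 days nearly always abort within 20 days. Move injection to around day 40, when oil production is quickest, and book the instrument for after day 60. Even using dilute bacteria and a second hole for venting, expect 50–60% losses. Divide your target by survival times the expressing fraction: 10 ÷ (0.4 × 1) means at least 25 fruits per group, or 125 altogether. Double that if only half the survivors express.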